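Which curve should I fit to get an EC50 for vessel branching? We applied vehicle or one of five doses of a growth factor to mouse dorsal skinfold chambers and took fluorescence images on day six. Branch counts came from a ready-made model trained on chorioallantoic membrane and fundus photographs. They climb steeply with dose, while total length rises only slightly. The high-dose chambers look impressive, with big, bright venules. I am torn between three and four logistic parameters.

Check the counts inside those big venules before fitting either curve. This kind of model can draw one thick vessel as a network and mark a single fork several times. Counts can reach roughly ten times a manual count with little extra length. If your factor widens vessels, your EC50 could describe widening.

1. At every dose, including vehicle, select regions with the widest vessels and one with fine vessels.
2. Fix a rule about capillaries, then have one rater mark junctions on the raw images.
3. Magnify the overlay. Expect one centerline per vessel and one marker per fork. Record junctions from meshes within the lumen, duplicates, artifacts and misses separately.
4. Divide automated by manual counts for the same regions, and compare this ratio across doses.

A stable ratio may support a relative dose response. A ratio that climbs with dose distorts the curve, so fit manual counts, allowing about twelve minutes per image, or retrain and recheck. Do not simply divide by ten, because that figure rests on limited evidence and is only a warning.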